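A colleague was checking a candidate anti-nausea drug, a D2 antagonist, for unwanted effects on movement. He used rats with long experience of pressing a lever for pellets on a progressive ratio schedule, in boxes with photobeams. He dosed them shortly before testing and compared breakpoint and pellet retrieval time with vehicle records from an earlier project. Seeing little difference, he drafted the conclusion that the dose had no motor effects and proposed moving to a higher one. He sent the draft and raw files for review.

The draft's conclusion goes beyond what was analysed. Pressing the lever and retrieving pellets are both thoroughly trained actions. Such behaviour can remain intact under dopamine blockade that already reduces spontaneous activity, so these rats could be working normally and still moving less. For a side-effect screen, that is the main thing to rule out. The work should be revised as follows.

1. State separate expectations for trained and spontaneous behaviour. With borderline exposure, activity may decline while breakpoint and retrieval time stay level.

2. Run vehicle sessions alongside this compound. Vehicle breakpoints can drift between projects by as much as a drug effect, so the old records could hide a real change.

3. Convert each beam count to a rate by dividing by session duration. Rats that persist longer accumulate more counts. Compare drug with vehicle within each rat, separately for the lever end, the far end and the magazine.

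4. If rates fall while breakpoint holds, report the dose as active and withdraw the claim that movement is unaffected. Pilot a longer interval after dosing before escalating, because an effect on responding may emerge later.

5. Read any breakpoint change alongside the zones. A reduction limited to the lever end suggests less engagement with the task. Reductions everywhere suggest general motor suppression, and motivation alone could not then be assumed to explain the result.

6. Check the interpretation with a second D2 antagonist, given its own vehicle sessions. Agreement would support a role for that receptor, although reduced activity does not by itself show action in the brain.

The evidence behind this ordering is limited and comes from mice using touchscreens. Lever pressing takes more effort and often shows greater suppression, so neither the order nor the effect sizes should be assumed for these rats. Measuring both outcomes across doses and delays will show which is affected first.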